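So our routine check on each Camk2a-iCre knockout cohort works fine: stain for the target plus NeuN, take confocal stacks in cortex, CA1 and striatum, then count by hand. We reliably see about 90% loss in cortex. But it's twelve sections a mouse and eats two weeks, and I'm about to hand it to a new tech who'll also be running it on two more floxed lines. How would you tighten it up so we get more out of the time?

I'd cut the sampling and automate the counting, since confirming 90% loss takes little precision.

1. Use three matched sections per mouse, scoring about 200 neurons per region in single confocal planes at fixed settings.
2. Segment on NeuN with Cellpose or QuPath, then measure target intensity per cell, with Cre-negative littermates in every batch.
3. Have the tech validate this blind against your old hand counts, aiming for agreement within five percentage points. That doubles as training.
4. For the established line, check three or four mice per genotype per cohort.
5. Characterize each new line fully once, because recombination, protein turnover and antibodies differ.
6. Once for all three lines, co-stain for ChAT and score target loss and cholinergic cell density across the striatum. BAC Camk2a-iCre also recombines in most striatal cholinergic interneurons, which are too rare to register in NeuN counts.

Also add a deleted-allele PCR to routine ear genotyping, since Camk2a drivers can recombine in the germline.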